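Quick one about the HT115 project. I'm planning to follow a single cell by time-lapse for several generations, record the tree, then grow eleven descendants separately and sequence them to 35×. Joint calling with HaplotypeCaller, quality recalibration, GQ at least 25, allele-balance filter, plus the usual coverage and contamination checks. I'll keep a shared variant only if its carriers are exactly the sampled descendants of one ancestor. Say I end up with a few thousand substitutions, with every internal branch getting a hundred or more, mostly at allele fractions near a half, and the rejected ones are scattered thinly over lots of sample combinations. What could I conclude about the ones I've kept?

You could conclude that they are overwhelmingly real mutations, each arising on the branch leading to its carriers' common ancestor. Your tree comes from imaging, so agreement with it is independent evidence. Eleven samples allow roughly 2,000 sharing patterns, of which at most nine are internal branches. Recurrent artefacts could occasionally match one, but your thinly scattered rejects suggest that background is tiny beside a hundred or more per branch. Allele fractions near a half also fit heterozygous mutations already present in each subclone's founding cell, whereas those acquired during expansion would generally be private and subclonal. I'd be comfortable using them as a high-confidence set of branch-assigned somatic substitutions.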